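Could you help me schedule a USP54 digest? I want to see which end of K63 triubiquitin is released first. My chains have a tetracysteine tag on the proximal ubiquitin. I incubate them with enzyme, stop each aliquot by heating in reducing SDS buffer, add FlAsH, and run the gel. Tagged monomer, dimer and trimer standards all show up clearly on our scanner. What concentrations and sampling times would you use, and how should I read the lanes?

You can keep your substrate and your order of operations. FlAsH slows USP54 when prelabeled chains bring it into the reaction, but you add it after the enzyme has been denatured. It cannot affect cleavage that has already ended.

Mix 3 µM chains with 300 nM enzyme at room temperature in PBS containing 5 mM DTT. Withdraw aliquots at 0, 1, 2, 5, 15, 30 and 60 minutes and process them as you do now. Load a 4–12% Bis-Tris gel with your standards alongside, scan it, and finish with Coomassie to reveal the untagged fragments.

Base your answer on lanes where most of the trimer is still intact, because later cuts obscure the first one. A glowing monomer paired with a dark dimer means the proximal unit was released, which is the expected behavior for USP54. A glowing dimer paired with a dark monomer means the distal unit came off. If even your earliest lane is heavily digested, repeat with shorter intervals or less enzyme.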